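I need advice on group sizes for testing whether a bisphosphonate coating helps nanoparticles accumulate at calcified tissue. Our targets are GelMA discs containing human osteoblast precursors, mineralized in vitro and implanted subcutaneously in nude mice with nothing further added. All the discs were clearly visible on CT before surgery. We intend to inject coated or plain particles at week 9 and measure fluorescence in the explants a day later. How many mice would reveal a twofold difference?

The usual power calculation assumes the target will still exist, but yours may be gone by week 9. Without an osteoinductive factor, this mineral can resorb from about week 5, and extra mice cannot rescue that comparison. Inject and harvest by week 3, or add BMP-2 at implantation if week 9 is essential. The timing evidence is thin, so scan a pilot weekly through week 5, tracking mineral content (volume × mean density) relative to baseline. Choose a date before substantial loss, then size the groups using uptake variability measured at that date.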